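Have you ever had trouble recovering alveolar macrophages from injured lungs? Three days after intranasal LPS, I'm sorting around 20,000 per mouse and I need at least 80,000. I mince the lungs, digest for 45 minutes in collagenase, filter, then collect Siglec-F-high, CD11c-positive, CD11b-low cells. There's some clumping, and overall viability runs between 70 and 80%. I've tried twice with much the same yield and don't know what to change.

Your gate is the likeliest culprit. After LPS, resident alveolar macrophages raise CD11b and can lose some Siglec-F, so a CD11b-low gate discards them. Reanalyze your files without that restriction. Next time, gate Ly6G-negative, CD64-positive cells, then CD11c and Siglec-F double positives.

If regating doesn't help, suspect clumps stranded on the filter. Add DNase I at 0.1 mg/mL, digest for 30 minutes, then wash in cold buffer with 2 mM EDTA.

Count with beads before and after sorting. If the loss happens there, use a 100 micron nozzle and serum-coated polypropylene tubes.

LPS also depletes resident cells, so run a PBS control alongside. If only that mouse yields well despite these changes, pool two to four treated mice per sample.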